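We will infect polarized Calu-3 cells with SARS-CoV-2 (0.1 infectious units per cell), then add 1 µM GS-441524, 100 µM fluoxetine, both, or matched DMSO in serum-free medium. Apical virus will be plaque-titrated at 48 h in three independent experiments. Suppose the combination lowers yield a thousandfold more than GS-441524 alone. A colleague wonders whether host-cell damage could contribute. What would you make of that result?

Plaque yield depends on having healthy cells to make virus, so the first thing to check is whether these doses are tolerable. GS-441524 at 1 µM is well below its usual toxic range. Fluoxetine at 100 µM is another matter. It is a cationic amphiphile that accumulates in lysosomes and disrupts membranes, and it typically kills cultured cells at roughly a few tens of micromolar over a day or two. Serum would normally bind much of it, but here there is none, and exposure lasts 48 hours. A polarized Calu-3 layer may be somewhat hardier than sparse cells, but it is unlikely to escape serious injury.

That injury would push the result in exactly the observed direction. At 0.1 infectious units per cell, the final yield depends on several rounds of replication, so losing or disabling cells early could easily cost three logs. The comparison does not cancel this, because the combination contains fluoxetine and the GS-441524 arm does not. Matched DMSO controls only for solvent, and three experiments would simply reproduce the damage.

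The fluoxetine-only arm will help. If its yield also collapses, the large drop needs no drug interaction to explain it, although titres alone still cannot separate antiviral action from toxicity.

I would treat uninfected polarized cultures with each drug and the combination in the same medium for 48 hours, then measure ATP or LDH release and transepithelial resistance, and inspect the monolayers. Then I would repeat the comparison across fluoxetine doses that leave the cells intact, probably around 1 to 10 µM, and assess synergy only within that range.

Your colleague is right. Fluoxetine may have real antiviral activity at lower doses, but this thousandfold drop would most likely reflect host-cell damage in large part, and it would not establish a useful combination effect.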